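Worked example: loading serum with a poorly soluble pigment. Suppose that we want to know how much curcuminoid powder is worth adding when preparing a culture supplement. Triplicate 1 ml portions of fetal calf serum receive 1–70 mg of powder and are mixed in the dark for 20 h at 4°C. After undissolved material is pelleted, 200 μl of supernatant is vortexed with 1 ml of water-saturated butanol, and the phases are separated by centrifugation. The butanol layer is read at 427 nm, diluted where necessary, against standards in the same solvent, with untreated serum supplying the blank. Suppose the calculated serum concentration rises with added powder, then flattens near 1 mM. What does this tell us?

I'll follow a pigment molecule from the powder to the cuvette. It starts in a crystal, escapes slowly into cold serum and is caught by albumin or a lipoprotein. Free in neutral water it would be liable to break down, but for these 20 hours it is mostly bound, cold and dark, with excess solid to replace losses. I expect little decay, and the spin leaves it in the supernatant with its carrier.

Next it meets five volumes of butanol. Could it stay behind with the protein and make the ceiling look too low? Its binding is noncovalent, butanol disrupts the hydrophobic pockets holding it, and it greatly prefers butanol to water. For the true ceiling to be 2 mM, half would have to escape extraction, which seems unlikely and should leave a strongly yellow interface or lower layer. A modest loss would not change where the curve flattens.

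I also wonder which molecule makes this journey. A concentration of 1 mM is only about 0.37 mg/ml, so even the smallest dose supplies more than ever dissolves. The powder contains curcumin and its demethoxy relatives, and adding more can keep supplying a minor, more readily dissolved component after curcumin has levelled off. Faster dissolution from more surface could contribute too. These compounds absorb similarly enough near 427 nm for an approximate total, but the reading cannot tell me their proportions.

I conclude that this procedure loads serum with roughly 1 mM total curcuminoids, and that powder beyond the start of the plateau buys little more. I would use the smallest dose that reaches it and keep that ratio fixed between batches. The figure is a practical capacity for this powder after 20 hours at 4°C, and I would use HPLC if I needed the concentration of curcumin itself.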